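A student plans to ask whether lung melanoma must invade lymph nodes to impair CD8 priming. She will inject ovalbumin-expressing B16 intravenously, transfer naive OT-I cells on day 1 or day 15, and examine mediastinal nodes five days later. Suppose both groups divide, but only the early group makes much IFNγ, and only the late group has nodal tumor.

Does this implicate invasion?

Not by itself, because tumor age also changed. Established nodules can activate CD8 cells yet yield few IFNγ producers without invasion or growth, which day 1 transfers can hide.

What should she add?

She needs a day 7 transfer and a noninvasive line, measuring division, IFNγ and nodal tumor separately. Results differ between labs, so she must check her own model.

What would settle it?

If day 7 cells divide but make little IFNγ in tumor-free nodes, she should conclude that the impairment does not require invasion.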